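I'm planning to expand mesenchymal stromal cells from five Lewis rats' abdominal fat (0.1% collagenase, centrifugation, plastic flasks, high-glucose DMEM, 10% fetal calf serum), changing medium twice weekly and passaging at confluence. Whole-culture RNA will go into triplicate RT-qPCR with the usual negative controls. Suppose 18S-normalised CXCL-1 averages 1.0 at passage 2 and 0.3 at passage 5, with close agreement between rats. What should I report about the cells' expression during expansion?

Digested fat contains macrophages and other leukocytes, so it is reasonable to ask whether their disappearance could explain the fall. By passage 2, however, medium changes have removed non-adherent cells, macrophages have tended to stay behind at passaging, and stromal cells have outgrown the remainder. Leukocytes are usually down to a few percent or less.

To account for your result, that remnant would have to supply 70% of the passage 2 signal. At roughly 2–5% of the RNA, it would need about 50–100 times the stromal expression level. That is unlikely in unstimulated cultures, particularly as adipose stromal cells readily express CXCL-1 themselves. Carryover would matter much more if your baseline were freshly isolated cells.

Average the technical triplicates and compare paired ΔCt values, with the five rats as your biological replicates. Report that 18S-normalised CXCL-1 mRNA in the stromal cell cultures fell by about 70%, or 3.3-fold, between passages 2 and 5, consistently across animals.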